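# Measuring presynaptic change in developing cortex

In callosal axons of anesthetized two- to three-week-old mice, some synaptophysin-tagged puncta move, split or merge within minutes during two-photon imaging of upper somatosensory cortex. Most stay still, but expect roughly one in six small puncta and one in ten large ones to move within five minutes. Movement is intermittent, but could add up to tens of micrometers in an hour. Moving puncta travel less by three weeks of age.

If you match puncta across days by position, as is done for spines, one that relocates beyond your matching radius scores as a loss plus a gain. How much this inflates daily turnover is not established. Keeping only large puncta might reduce the error, but does not exclude movers.

A workable alternative is to measure net density daily. Count puncta in the same volume with fixed settings, starting with apparent diameters of 0.5–5 µm. Exclude sessions with bone regrowth or changed mean punctum intensity. Calculate density as D = count/volume, average it in three-day bins, and report percentage change as 100 × (D₂ − D₁)/D₁. Plot each field before pooling, because trajectories can differ even within one mouse. Balanced formation and elimination leave density unchanged.

To follow individual puncta, acquire stacks with 1 µm z-steps every 30 seconds for up to 30 minutes, and track in 3D. Count steps faster than 0.1 µm/s as movement, provided this exceeds stationary jitter. Report the fraction moving in the first five minutes, separating small from large at about 2.5 µm diameter. For movers, divide path length and net displacement by movie duration. Report splitting and merging separately, each as 100 × events/(puncta × minutes). The label marks presynaptic terminals, but does not show whether a moving punctum is part of a synapse, an unpartnered terminal or vesicle cargo.

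Whether puncta behave this way in adults, awake mice or other projections is not established.

Before matching across days, apply your matching rule to the first and last stacks of 30-minute movies at your youngest and oldest ages. If neighbors shift together or flicker, fix registration or detection first. If apparent turnover reflects moves, splits or merges, report net density. If false turnover is negligible, confirm over several hours.

Use daily matching if false turnover stays negligible over that longer interval. Otherwise, or if you cannot record movies, report net density change.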